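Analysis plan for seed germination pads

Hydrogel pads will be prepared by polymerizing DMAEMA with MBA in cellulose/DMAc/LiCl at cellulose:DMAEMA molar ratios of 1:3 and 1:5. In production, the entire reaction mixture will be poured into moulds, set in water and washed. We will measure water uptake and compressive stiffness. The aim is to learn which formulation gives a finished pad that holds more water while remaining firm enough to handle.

Specimens will be made by the production route. At these feeds, PDMAEMA forms separate microgel particles, which cause a large overestimate when the infrared ester band is interpreted as grafting. That question calls for dilution, centrifugation and filtration before water is added. Our outcomes, however, are properties of a pad cast from the entire mixture. The particles are part of that pad, and removing them would mean testing a different product.

The work will proceed as follows.

1. Before testing, we will fix the minimum stiffness needed for handling and the strain range over which it will be calculated.
2. Independent batches of each formulation will be stirred until uniform, cast to the same depth and set in water.
3. All pads will receive the same washing schedule to remove solvent, salt and residual monomer.
4. Discs of equal diameter will be soaked in the intended watering solution, at fixed pH and temperature, until their mass is steady.
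5. One set will be blotted, weighed, dried to constant mass and weighed again. Water uptake will be calculated as (wet mass − dry mass) / dry mass.
6. A second set will be measured for swollen diameter and height, then compressed at a fixed rate while wet. The modulus will be the slope of stress against strain over the chosen range.
7. Discs will be averaged within each batch, and formulations will be compared using batch means with confidence intervals.

Results will be reported as properties of each complete formulation. Neither calculation requires knowing how much polymer is attached to cellulose.

We will therefore gel the mixtures whole and select, from those meeting the stiffness requirement, the formulation with the greater water uptake. If both qualify and their uptake is indistinguishable, we will choose 1:3 because it consumes less monomer.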